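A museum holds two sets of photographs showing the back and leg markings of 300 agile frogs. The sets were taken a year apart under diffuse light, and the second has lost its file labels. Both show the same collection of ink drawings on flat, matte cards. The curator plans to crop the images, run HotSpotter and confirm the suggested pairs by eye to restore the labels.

Start from what makes two images of one subject differ. An image combines the pattern, its arrangement in space, shadows from surface relief and reflected glare. Matching succeeds when the pattern dominates and its arrangement repeats.

With live frogs, both conditions can fail. Skin shines, bumps and muscles cast shadows even when dried and shaded, and legs fold or move. That is why one briefly submerges a live frog in clean, shallow water while a helper gently draws its legs back by the ankles.

Here the subjects are drawings on flat, matte cards. Flatness removes the relief shadows, the matte finish gives negligible glare, and an inked leg cannot move. What remains is the same pattern, with small differences in framing and exposure that the software is designed to tolerate.

The curator's plan therefore stands. Crop each image to the whole drawing, orient them alike, and query the unlabelled set against the labelled one. Confirm each leading candidate by eye, look further down the list if it disagrees, and copy the label across.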